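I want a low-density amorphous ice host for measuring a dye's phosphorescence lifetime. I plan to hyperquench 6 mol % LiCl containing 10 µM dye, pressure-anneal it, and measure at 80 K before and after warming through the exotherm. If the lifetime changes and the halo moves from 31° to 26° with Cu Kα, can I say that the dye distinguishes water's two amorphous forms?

That reading depends on the identity of the host, which you would know only from two snapshots. Snapshots cannot separate a switch between phases from a single glass slowly losing its compression, because both can end in much the same structure.

Your salt content lies just where hyperquenched LiCl appears to have lost polyamorphism. It can still give the exotherm and halo shift, probably because it starts to move at about water's transformation temperature. You could therefore be advertising a phase probe that merely senses how tightly one glass is packed.

The boundary is not consistent across laboratories, so characterise the host yourself. Run it at 30 K/min to just beyond the exotherm, anneal for half an hour at 128 K, cool and repeat. Look in the first trace for a glass transition near 120 K, distinct from the one in the repeat. A big 140 K step in the repeat is compatible with either process. If both traces show only that step, as a concentrated solution does, and diffraction every 2 K shows gradual drift, say that the dye reports relaxation, and drop the name low-density amorphous ice.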